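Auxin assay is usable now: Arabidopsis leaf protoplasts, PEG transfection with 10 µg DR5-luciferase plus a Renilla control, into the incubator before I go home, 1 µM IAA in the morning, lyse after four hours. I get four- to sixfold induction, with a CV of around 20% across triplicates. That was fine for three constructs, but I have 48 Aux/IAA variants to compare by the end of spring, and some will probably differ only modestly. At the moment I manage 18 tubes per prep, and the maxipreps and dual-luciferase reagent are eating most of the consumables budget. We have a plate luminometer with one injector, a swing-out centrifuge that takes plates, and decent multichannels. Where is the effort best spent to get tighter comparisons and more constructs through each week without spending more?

Put the effort into moving transfection to 96-well plates, which cuts DNA and reagent per sample and pays for more replicates.

- Start with 10,000 to 20,000 protoplasts in 25 µl, 2 to 3 µg total DNA and an equal volume of 40% PEG in round-bottom plates. Spin at 100 g for two minutes and leave a fixed volume behind when washing.
- Use one master mix of reporter and Renilla, keep PEG timing identical across columns, and resuspend the cells before each dispense.
- Split each transfection into mock and IAA wells, so both share the same transfection efficiency.
- Make large preps only of the reporters. Transfection-grade midipreps will cover the variants.
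- Try 20 to 25 µl of each luciferase reagent, checking linearity once. Add firefly reagent by multichannel and inject the second.

Before screening, titrate wild-type Aux/IAA to about half-maximal repression, because a saturating dose hides modest differences. Use that pilot to compare plates against your tubes.

Then run 12 variants in triplicate per plate, with wild type, empty vector and a stabilised domain II mutant on each. Two plates per prep and two preps a week covers all 48. Repeat on at least three independent preps with positions shuffled, analyse log ratios with prep as a block, and retest close calls with fresh DNA.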